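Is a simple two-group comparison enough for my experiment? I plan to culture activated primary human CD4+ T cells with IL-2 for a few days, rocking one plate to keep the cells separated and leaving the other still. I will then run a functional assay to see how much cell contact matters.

Add an activation check. Rocking can itself lower surface CD25 and ICAM-1 despite prior activation and IL-2, so expect a lower baseline that could also affect your assay. Using identical plates, stain both markers at the split, around 48 hours and at assay time. Calculate log2(rocked intensity / still intensity) across live single cells for each donor. If it is negative, your functional difference combines agitation, contact and activation, so test contact separately by blocking LFA-1 in still wells. Evidence is thin and labs' results vary, so verify the drop in your cells.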